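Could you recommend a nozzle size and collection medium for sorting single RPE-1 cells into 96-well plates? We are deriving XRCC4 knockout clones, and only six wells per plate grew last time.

Use a 100 µm nozzle at about 20 psi, and sort into 150 to 200 µL per well of DMEM/F-12 containing 50% conditioned medium, 20% final FBS and penicillin/streptomycin. Collect the conditioned medium from subconfluent parental RPE-1 after 24 hours and pass it through a 0.22 µm filter.

Six wells per plate is low for RPE-1, and both handling and the editing could contribute.

- Let cells recover for five to seven days after editing, and harvest at 50 to 70% confluence. Leave selection drugs out of the collection plates.
- Resuspend in calcium- and magnesium-free PBS with 2% FBS and 25 mM HEPES, strain, and sort within 30 minutes. Use single-cell mode, a low flow rate, a viability dye and doublet exclusion.
- Check alignment by depositing drops on the lid over all four corner wells, since a drop hitting the wall is usually lost.
- Sort 100 cells into one well to help you focus, and return plates promptly to the incubator. Use 3 to 5% oxygen if available.
- Feed at one week and keep plates for three weeks. Pick small colonies too, because XRCC4 knockouts may grow slowly.

To find the cause, sort one plate of untreated parental cells and one edited with a guide against a neutral locus. If all plates do badly, suspect the sort or medium. If only the parental cells grow well, transfection stress or p53 arrest after cutting is likely, so use Cas9 RNP and allow longer recovery. If only the XRCC4 plates struggle, the knockout itself is costing you clones, and five to ten plates should help compensate. Check editing in the pool before scaling up.

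If parental recovery stays poor, try a 130 µm nozzle or limiting dilution at 0.5 cells per well. A TP53-null background also makes cloning easier, but only use it if losing that damage response suits your experiments.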